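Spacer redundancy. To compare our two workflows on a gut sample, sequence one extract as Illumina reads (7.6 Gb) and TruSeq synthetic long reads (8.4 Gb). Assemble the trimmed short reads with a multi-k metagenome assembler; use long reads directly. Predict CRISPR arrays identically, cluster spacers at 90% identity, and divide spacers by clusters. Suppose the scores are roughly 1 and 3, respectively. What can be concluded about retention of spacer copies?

The score is the average number of times each distinct spacer appears in a workflow's output. Assembly merges reads from many cells carrying the same array into one consensus, so each spacer tends to appear once. Each synthetic long read represents a separate DNA fragment, so the same spacer can appear repeatedly.

Might another assembler change the comparison? Assemblers differ in where they break arrays and how many strain variants they keep, which could alter spacer recovery and nudge the score above 1. To approach 3, however, one would have to output the average spacer three times, whereas all standard metagenome assemblers collapse shared sequence. That choice cannot plausibly close the gap. The extract and array calling are shared, and the inputs differ by only about 10%.

The long-read workflow therefore retains about three copies per distinct spacer, while short-read assembly reduces them to about one. Those copies mostly represent separate molecules sampled from the population, and keeping them allows spacer order to be compared between individual arrays.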